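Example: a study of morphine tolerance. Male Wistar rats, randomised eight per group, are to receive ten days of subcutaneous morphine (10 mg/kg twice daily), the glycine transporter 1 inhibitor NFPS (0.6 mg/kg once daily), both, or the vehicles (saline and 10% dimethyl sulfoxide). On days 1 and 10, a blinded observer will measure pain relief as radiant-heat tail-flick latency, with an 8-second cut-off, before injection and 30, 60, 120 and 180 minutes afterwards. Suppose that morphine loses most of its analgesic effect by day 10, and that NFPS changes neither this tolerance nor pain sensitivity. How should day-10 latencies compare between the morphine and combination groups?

A tail-flick latency tells me how long heat takes to trigger a spinal withdrawal, so it depends on movement as well as nociception. I therefore wonder whether NFPS, by raising glycine, could slow the flick and imitate preserved analgesia. Strong transporter inhibition can disturb movement and breathing, and NFPS binds persistently, so its effect could build up. However, 0.6 mg/kg is a low dose, and marked impairment is mainly a concern at considerably higher ones. The flick itself takes a fraction of a second, so adding a second or more would require substantial weakness. The NFPS-only group and pre-injection readings would expose that. An interaction with morphine could escape those checks, but morphine's sedation should also have waned by day 10.

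I also consider whether the 8-second cut-off could hide a difference. It may on day 1, but tolerant rats should respond well below it.

I expect the morphine and combination groups to have essentially the same day-10 latencies. Both should start near baseline, show at most a small rise at 30–60 minutes, far below the day-1 response, and return to vehicle levels by 120–180 minutes.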